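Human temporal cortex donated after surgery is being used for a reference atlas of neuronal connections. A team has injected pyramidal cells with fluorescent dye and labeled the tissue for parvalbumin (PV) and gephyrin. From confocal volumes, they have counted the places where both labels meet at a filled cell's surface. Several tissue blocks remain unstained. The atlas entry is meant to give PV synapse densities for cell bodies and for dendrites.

The same gephyrin requirement is being applied to two compartments, although nobody has checked that it finds synapses equally well in both.

**Question 1. What makes that risky in this tissue?**

In mouse neocortex, a gephyrin requirement can be expected to lose about a tenth of PV synapses on dendrites and a fifth to a third on cell bodies. That understates the soma-to-dendrite ratio by roughly a tenth to a quarter. Even the mouse evidence is limited, and the losses in human cortex could differ. The team therefore has reason to test its marker, but no correction factor to import.

**Question 2. What should count as a synapse in the remaining blocks?**

The team should combine the dye fill and PV label with antibodies to a presynaptic protein, such as VGAT, and to GABA-A receptor α1. A qualifying PV bouton touches the neuron, contains VGAT, and apposes a receptor punctum on that neuron's membrane in three dimensions. An edge-to-edge distance of 0.15 µm or less is the starting criterion. Size and intensity limits should be set from background and then varied to test the result. If gephyrin is included, its presence is recorded only after the synapse has been accepted. Because subunit composition may vary, γ2 deserves consideration too.

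**Question 3. What must be measured before the densities are published?**

Both kinds of error must be measured, since α1 cannot be assumed to label everything. Rescoring with the receptor channel offset estimates false positives. For false negatives, the team needs some PV synapses recognized without the postsynaptic label, ideally through correlative electron microscopy. The fraction recovered by the fluorescence rule is the detection rate, and it must be obtained once for somata and again for dendrites. In each compartment:

density = (confirmed count − false positives)/(detection rate × surface area).

The atlas should also show total and receptor-confirmed contacts for every cell and compartment. If the ranking of soma and dendrites changes between those counts, it may reflect labeling coverage rather than wiring.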